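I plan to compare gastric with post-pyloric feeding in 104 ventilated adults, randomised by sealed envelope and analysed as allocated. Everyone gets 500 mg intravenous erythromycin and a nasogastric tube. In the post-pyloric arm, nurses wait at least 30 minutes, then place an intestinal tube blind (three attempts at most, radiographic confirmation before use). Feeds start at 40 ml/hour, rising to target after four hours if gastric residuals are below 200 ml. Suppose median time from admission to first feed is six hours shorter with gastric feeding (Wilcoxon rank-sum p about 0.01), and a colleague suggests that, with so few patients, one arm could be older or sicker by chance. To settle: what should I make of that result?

With about 52 patients per arm, some imbalance in age or severity is likely. However, provided the envelopes kept allocation concealed, that is the chance variation the p value already allows for. If route made no difference, a separation this large would arise in only about one randomisation in a hundred, counting those that put sicker patients in one arm.

To explain six hours, an imbalance would have to be large and strongly tied to when feeding starts, such as many more patients needing prolonged resuscitation, which would be visible in the baseline table. Meanwhile, the protocol supplies a direct explanation. Gastric patients can be fed once their first tube is checked, whereas the others wait at least 30 minutes, undergo up to three placement attempts, and need a radiograph taken and read. Those steps can easily take several hours.

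I should accept the result as an effect of the allocated strategy. Under this protocol, gastric feeding gets started sooner, with a best estimate of about six hours.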